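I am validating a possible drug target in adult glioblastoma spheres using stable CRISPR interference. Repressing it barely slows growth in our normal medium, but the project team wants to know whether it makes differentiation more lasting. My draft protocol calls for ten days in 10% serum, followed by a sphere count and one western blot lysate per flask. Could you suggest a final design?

Short serum exposures are customary, but they end while both groups are flat, before any survivors can rebuild spheres. Extend yours through the die-off, retaining floating cells when feeding, and make the sphere count at weeks four to five your endpoint. A slight difference may by then be all-or-none. Prepare separate lysates from spheres and adherent cells, as adherent controls may shut down the target themselves. This pattern comes mainly from H3K27M cultures, so first check that your unrepressed adult line regrows spheres at all.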